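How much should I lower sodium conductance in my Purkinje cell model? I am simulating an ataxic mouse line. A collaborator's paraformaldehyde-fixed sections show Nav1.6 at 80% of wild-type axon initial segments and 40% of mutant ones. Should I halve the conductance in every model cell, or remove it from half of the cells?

Either choice could build a staining artifact into your model. Wild-type labeling should approach 100%, so channel is being missed. Paraformaldehyde and weak antibodies can miss more in one genotype, and the mutants may really be almost all positive too. These counts do not yet support even a partial reduction.

Ask your collaborator for new tissue, perfused and postfixed overnight in 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. They should select an Nav1.6 antibody that labels nearly all control segments and co-stain for Kv1.2. This outlines the pinceau enclosing each segment, whereas ankyrin-G gets lost among granule layer signal. After confirming pinceaux in both genotypes, they should compute 100 × Nav1.6-positive segments / Kv1.2-identified segments per mouse. Have them address both fixative and antibody, since the benefit of glyoxal alone is unestablished.

Then take your conductance from sodium current recordings. A positive fraction is not a channel density, and current can fall while that fraction, mRNA and total protein all stay normal.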